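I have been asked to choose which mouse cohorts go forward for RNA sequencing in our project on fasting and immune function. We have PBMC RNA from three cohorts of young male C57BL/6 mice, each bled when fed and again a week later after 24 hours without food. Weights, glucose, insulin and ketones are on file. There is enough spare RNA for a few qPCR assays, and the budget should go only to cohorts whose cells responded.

My selection depends on what I count as a response. I would instinctively reach for PPARα targets, which rise in fasting human PBMCs. In these mice, though, I should expect no clear rise in Cpt1a or Slc25a20 and a drop in Plin2. Demanding induction could cost us three good cohorts.

Falling insulin represses the SREBP-1 pathway, so I will look for decreases in Srebf1, Insig1 and Scd1. First I need to confirm that the baseline mice had eaten and that their expression leaves room to measure a fall. Then I will subtract mean reference Ct from target Ct, take fasted minus fed to get ΔΔCt, and calculate 2^(−ΔΔCt).

A cohort goes forward if all three genes sit below one across the group and its records show lower glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss. If only the physiology changes, I will revisit baseline feeding, detection limits and cell composition.

Support for this panel is limited and other labs' results are mixed, so I will try it on a few pairs first.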